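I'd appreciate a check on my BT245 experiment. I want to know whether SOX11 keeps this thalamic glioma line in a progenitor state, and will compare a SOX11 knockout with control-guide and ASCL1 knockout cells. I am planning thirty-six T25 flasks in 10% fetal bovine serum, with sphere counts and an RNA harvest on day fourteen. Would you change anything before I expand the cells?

Run a few flasks for five weeks before committing all thirty-six. On day fourteen, attachment can make the genotypes look much alike. BT245 controls go on to regrow spheres and pull away from ASCL1 knockouts by about week three, so those two groups will be your references.

Seed 1 million dissociated cells per flask, ideally never exposed to serum, and keep matching cultures in stem medium. Feed through the die-off without discarding floating cells. Check weekly, then estimate totals at weeks four to five as the mean of ten random 10x fields times flask area divided by field area. Extract RNA from spheres and adherent cells separately, checking SOX11 in each.

If the SOX11 knockout regrows like controls, conclude that regrowth does not require it. If it struggles in both media, investigate a general growth defect. If it grows normally in stem medium but fails to recover in serum while controls do, scale up and include a guide-resistant SOX11 rescue.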